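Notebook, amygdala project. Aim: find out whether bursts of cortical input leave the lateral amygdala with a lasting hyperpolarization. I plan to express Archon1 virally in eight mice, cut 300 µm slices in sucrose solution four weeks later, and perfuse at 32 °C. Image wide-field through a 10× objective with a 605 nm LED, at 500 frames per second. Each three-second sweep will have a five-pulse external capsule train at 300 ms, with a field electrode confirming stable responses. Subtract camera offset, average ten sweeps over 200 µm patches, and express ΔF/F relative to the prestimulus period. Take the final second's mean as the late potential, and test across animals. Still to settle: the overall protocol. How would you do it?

Archon1 dims when membranes hyperpolarize, so anything that lowers the collected light late in a sweep could imitate the effect sought. Some concerns are minor. The 605 nm light can excite the indicator, 500 frames per second is ample, and averaging over patches suits a population question. The field electrode checks that the input remains stable, although it cannot establish the origin of a slow optical change.

Drift matters more. A 300 ms baseline is being compared with a window about two seconds later. Archon1 is fairly photostable, but it is dim under wide-field LED illumination, so tissue autofluorescence may supply much of the light. Bleaching of that background, or LED warming, could produce a decline that repeats in every sweep and survives averaging.

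The tissue presents a separate problem. Treating fluorescence as voltage works well for fast events in bright, individual cells, where the surrounding optics barely change during the measurement. In a 300 µm slice, a synaptic train causes cell swelling and altered light scattering that can last for seconds. A hyperpolarization of a few millivolts, diluted by background and unresponsive membranes, might give only roughly a tenth of a percent change, and scattering could match or exceed that. Because this artifact follows the stimulus, unstimulated sweeps cannot remove it. Blocking glutamate receptors would not distinguish it either, since both signals would shrink.

The protocol should therefore keep its acquisition settings and add two controls. First, interleave identically illuminated sweeps without stimulation and subtract their average from the stimulated sweeps. Second, run the same trains in slices expressing a voltage-insensitive fluorophore of similar spectrum and brightness, with comparable field responses. A late decrease that survives subtraction and clearly exceeds that control would support hyperpolarization with reasonable confidence. Without these controls, the risk of reporting an optical artifact is high.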